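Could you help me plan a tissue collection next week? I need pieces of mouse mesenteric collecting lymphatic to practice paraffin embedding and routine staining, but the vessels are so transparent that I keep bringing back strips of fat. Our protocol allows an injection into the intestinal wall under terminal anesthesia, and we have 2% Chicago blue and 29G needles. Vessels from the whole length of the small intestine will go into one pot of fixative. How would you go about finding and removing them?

Use your Chicago blue. It enters lymphatics within minutes and will give you a visible line to dissect along.

I would advise differently if you had to match one short intestinal segment to one node. Blue dyes at 2% spread along the bowel and its lymphatics, blurring that relationship. Chinese calligraphy ink is the tracer for such mapping, since it remains local and still drains, whereas India ink and graphite show no drainage. Your vessels are all going into the same pot, so their segment of origin plays no part in the result, and wide filling gives you more to collect.

1. Set out fixative, fine forceps, spring scissors and warm saline before starting, so that you can work while the contrast is good.
2. Anesthetize the mouse as approved, confirm the depth of anesthesia and keep it warm.
3. Open the abdomen and fan out a loop of intestine. Keep the mesentery moist and slack, because tension can flatten the vessels.
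4. Hold the needle parallel to the wall with its bevel upward, enter just beneath the serosa and inject enough to raise a small blister. If none appears, you may be in the lumen, so try a fresh spot.
5. Wait a few minutes for blue channels to appear between the gut and the nodes. They generally run alongside the arteries and veins.
6. Repeat on other loops, and photograph the field as a guide in case the color fades.
7. Euthanize the mouse according to your protocol and promptly cut out the marked vessels. Leave a narrow cuff of fat to grip, which spares the thin wall.
8. Fix and embed the pieces together.

In your first sections, look for a thin-walled channel with few or no red cells to check that you collected the intended structure.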